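A molecular energy model is meant to predict what it costs to twist or stretch a molecule. Some add fitted interactions to preset single-atom energies. Take those presets from the training average, and test errors look fine, yet an unexplored barrier can become a dip, probably because the interactions never had to build a deep binding well.

Now consider measuring the brain chemical GABA by splitting a spectrum into known shapes. Omitting the shape for macromolecules declares their contribution to be zero. The GABA shape can then spread, probably swallowing their signal, and the result looks beautifully clean.

Both analysts have dictated one part of the answer, and the remaining parts appear to carry the mistake.

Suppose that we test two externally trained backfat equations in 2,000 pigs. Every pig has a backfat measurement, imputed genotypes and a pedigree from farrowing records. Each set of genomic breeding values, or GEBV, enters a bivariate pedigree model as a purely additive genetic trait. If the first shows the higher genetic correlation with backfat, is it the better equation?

What have we dictated? A residual of zero, our counterpart to the preset energies and the absent macromolecules. The genetic variance must swallow any noise, which should depress the correlation, while a neglected positive residual covariance should lift it. And since each equation weights error-prone markers differently, we might pick the wrong winner.

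A GEBV is fully heritable in theory, but cattle estimates can fall to roughly 0.4, probably because imputation and pedigrees are imperfect. For pigs, that is grounds for checking. Estimate the heritability of each GEBV separately. Then rerun each joint model with both residual variances estimated, and the residual covariance as well, since every pig has both values. Compare those correlations, with their standard errors.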